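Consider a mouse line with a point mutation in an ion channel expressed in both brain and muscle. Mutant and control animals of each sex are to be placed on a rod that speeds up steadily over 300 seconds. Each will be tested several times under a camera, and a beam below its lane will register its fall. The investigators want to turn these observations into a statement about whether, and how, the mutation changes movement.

Most people would begin by comparing mean time on the rod, T. To see what that measures, follow a trial. The mouse first keeps pace. Eventually it either falls or grabs the rod and is swept around, after which it may ride further or resume stepping.

Let W be the time to its first complete passive rotation, with W = T if none occurs. Define R = T − W. Since T = W + R in every trial, the differences between genotype means obey

ΔT = ΔW + ΔR.

Suppose the mutation affects only holding on. Then ΔW is near zero and ΔT is roughly ΔR. Someone timing falls sees a deficit and may blame coordination. Someone stopping at the first rotation measures only ΔW and misses the effect. Neither number alone reveals the split, which dictates the procedure.

1. Record W without removing the mouse or stopping the clock.
2. Count every passive rotation, since R also includes resumed stepping.
3. Record T at the fall or at 300 seconds, marking capped trials and those without rotations. Add a steeper ramp if many are capped.
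4. Calculate R, then analyze T, W, R and the counts by genotype and sex, with trials as repeated measures. When R has many zeros, bootstrap entire animals for intervals.
5. See which term carries ΔT. Lower W in mutants fits a coordination defect. Lower R with fewer rotations and similar W suggests diminished capacity or drive to cling.

Similarity in W requires an interval that excludes a meaningful deficit. Because R does not isolate strength, check body mass and test grip before inferring weakness. Learning is a separate question, answered by improvement across trials.

The algebra cannot say how often ΔR dominates, and evidence on that is limited, so inspect both terms in each line. When rotations are nearly absent, R vanishes and the endpoints agree.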